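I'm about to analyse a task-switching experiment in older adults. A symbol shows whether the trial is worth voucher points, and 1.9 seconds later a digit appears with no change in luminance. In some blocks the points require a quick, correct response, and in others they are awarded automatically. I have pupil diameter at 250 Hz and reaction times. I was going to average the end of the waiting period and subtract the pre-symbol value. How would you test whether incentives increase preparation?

I would make the steepness of the pupil's rise around the digit your primary outcome. With a predictable wait, people apparently hold off their effort until it is needed. Diameter takes time to catch up, whereas its rate of change responds sooner. Your average could miss a real incentive effect, and that distant baseline probably adds noise.

Start by removing blink artefacts and plotting one digit-locked trace with every condition pooled. Mark where its last climb begins, probably about 700 ms before the digit, and commit to that point before separating conditions. Close the window 300 ms after the digit. Thinking about it takes around 400 ms to affect the pupil, so those samples still mostly reflect preparation. A display that could provoke a light reflex would require stopping near 200 ms.

Within that window, calculate Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is diameter and t is seconds. Do this on each person's four condition averages. You could instead put single-trial slopes into a mixed model, provided you check their reliability.

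Then test incentive, block type and their interaction. The key contrast is in the blocks where points must be earned, where greater preparation should steepen the rise. Expect a much smaller difference with automatic points. That pattern would argue for effort, as would quicker responses with steeper slopes and size differences that fade before feedback. Excitement about reward still cannot be ruled out entirely.

These boundaries have had little validation, so see whether your participants' climb is approximately straight and whether moving the edges a little reverses the effect. Also subtract the mean of the 500 ms before the digit and inspect the first 200 ms after it. Separation that early points to preparation, though it is only another view of the same climb. Keep your planned average as a secondary result.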